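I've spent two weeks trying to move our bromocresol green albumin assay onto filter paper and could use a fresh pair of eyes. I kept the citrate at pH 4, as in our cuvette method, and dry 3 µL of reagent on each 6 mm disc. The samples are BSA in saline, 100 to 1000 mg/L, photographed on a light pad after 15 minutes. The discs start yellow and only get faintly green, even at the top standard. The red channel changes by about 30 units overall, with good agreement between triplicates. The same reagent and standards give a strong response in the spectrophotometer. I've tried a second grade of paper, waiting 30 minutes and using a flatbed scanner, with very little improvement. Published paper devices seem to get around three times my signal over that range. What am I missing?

My best bet is that pH 4, although right for the cuvette, is too acidic on paper. Bromocresol green dried on filter paper can respond two to three times more strongly at about pH 5. The reason is unsettled, but the wet disc's pH need not match the stock buffer's. Your tight triplicates and unchanged results with other paper, timing and imaging all point to the formulation.

I would work through these in order:

1. Adjust the buffer. Start with 10 mM citrate at pH 5, even if the blank looks greener. Keep it weak for saline samples, since strong buffer can flatten or bend the curve. Dry the buffer first, then add the dye and dry again.

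2. Increase the dye. Cuvette reagents typically contain around 0.1 to 0.2 mM, very little for such a short optical path. Use about 2.5 mM, dissolving it in ethanol first.

3. Leave out any Brij or Tween initially. A level that helps in solution can suppress the colour change on paper, where it concentrates during drying.

4. Check how much protein you deliver. If you use only 2 or 3 µL of sample, try 5 to 10 µL on discs supported on plastic, so none wicks away.

The best pH may differ on your paper, so run triplicate curves at pH 4, 5 and 6 in one session, reading red at 15 minutes. Choose by slope, linear range and detection limit, as pH 6 may be steeper but linear over less of your range. Add a 10 g/L standard on your current discs too: if even that stays pale, dye may be limiting, while a strong colour suggests weak binding at your working concentrations. If you later move to buffered samples, check spiked ones, since they can override weak citrate and read high.

If the signal remains poor, switch to 5 to 10 mM tetrabromophenol blue with 100 to 250 mM citrate at pH 4, dried separately. Also check whether the published devices used reflected light, inverted values or larger samples before treating their signal as your target.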